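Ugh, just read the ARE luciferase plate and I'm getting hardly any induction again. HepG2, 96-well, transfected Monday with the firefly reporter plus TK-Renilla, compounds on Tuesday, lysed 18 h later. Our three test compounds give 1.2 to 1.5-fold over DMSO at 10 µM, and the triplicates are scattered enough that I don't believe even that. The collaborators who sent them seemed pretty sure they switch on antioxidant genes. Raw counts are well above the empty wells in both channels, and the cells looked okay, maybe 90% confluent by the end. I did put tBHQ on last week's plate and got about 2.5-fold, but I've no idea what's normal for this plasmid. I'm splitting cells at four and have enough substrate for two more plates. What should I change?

My best bet is that your assay window is too small to judge the compounds. A good ARE reporter in HepG2 often gives fivefold or more with tBHQ, so spend one plate fixing that. These are the likely problems, in order.

1. The cells are crowded and unevenly transfected. At four, break up the clumps thoroughly and seed a six-well plate for about 60 to 70% confluence tomorrow. Transfect there, then replate the next day at 15,000 cells per well so replicates share one transfection. Fill the edge wells with PBS and treat the following morning.
2. The dose or timing is wrong. tBHQ usually needs around 50 µM and should be made fresh, and 10 µM may be too little for your compounds. Ask the collaborators which dose, time and cells they used.
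3. Renilla is distorting the ratio. Before splitting, plot each channel separately for both existing plates. If Renilla rises with treatment, it is hiding induction. If both channels scatter together, suspect seeding or transfection, and if they scatter independently, check reagent delivery and read timing.
4. Basal activity is already high, or the plasmid responds poorly. Use low-passage cells, change the medium after transfection and try half as much reporter, keeping firefly to Renilla DNA at about 10:1.

On the first plate, compare both reporter amounts with DMSO, tBHQ at 10, 30 and 60 µM, and 5 µM sulforaphane if available. Use quadruplicates at 8 and 18 hours, staggering the dosing so you lyse together, with 15 minutes of shaking.

If you get about fivefold with tight replicates, use the last plate for the compounds at 1, 3, 10 and 30 µM, with tBHQ and matched DMSO. Flat results would then be believable.

If tBHQ stays near 2.5-fold, save the substrate and run qPCR for NQO1, GCLM and HMOX1 in untransfected cells at 6 and 18 hours. That tests your collaborators' claim directly.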